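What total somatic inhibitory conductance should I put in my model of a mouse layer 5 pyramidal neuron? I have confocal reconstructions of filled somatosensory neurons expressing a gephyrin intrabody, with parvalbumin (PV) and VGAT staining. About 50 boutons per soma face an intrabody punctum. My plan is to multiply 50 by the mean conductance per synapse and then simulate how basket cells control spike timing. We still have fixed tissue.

Many real inhibitory synapses on pyramidal somata have no detectable gephyrin, so 50 is probably too low. Expect to miss roughly a fifth to a third of verified synapses, mostly smaller ones. With a confocal intrabody, around 60% of apposed PV boutons can be negative, although some contact other cells. Undetected gephyrin does not imply silence, so your model could underestimate inhibition.

Recount before multiplying. Add GABA-A receptor α1 staining, hide gephyrin, and mark all touching PV/VGAT boutons, checking several size cutoffs. Expect roughly 125 per layer 5 soma. Accept those with α1 between bouton and soma, using distance limits chosen against shifted-channel controls. Then score gephyrin separately through every plane.

Use each cell's receptor-confirmed count in the model, and rerun it with the gephyrin-positive and apposition counts to test sensitivity. Avoid a fixed multiplier, because cells vary widely.

Findings are mixed across laboratories, and this confocal rule needs validation. Check some negative contacts by array tomography or serial electron microscopy before treating your count as absolute.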